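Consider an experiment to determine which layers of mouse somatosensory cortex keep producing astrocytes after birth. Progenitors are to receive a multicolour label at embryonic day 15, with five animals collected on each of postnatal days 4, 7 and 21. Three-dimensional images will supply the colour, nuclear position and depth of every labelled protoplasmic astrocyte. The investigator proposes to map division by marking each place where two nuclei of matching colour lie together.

A map drawn this way would wrongly suggest that division continues through the third week and is spread across the cortical depth. Closely apposed sisters, termed doublets, account for around one labelled astrocyte in five at all three ages. Yet clone growth flattens after day 7, and recently divided pairs are found mainly in the upper layers.

The map should instead be built from EdU, injected 24 or 48 hours before fixation, or from Ki67 staining. Assign each labelled astrocyte to a depth bin and calculate, for each animal and bin:

Proliferation index = marker-positive labelled astrocytes / all labelled astrocytes.

Doublets are a separate measurement. A practical definition requires a shared colour combination carried by under 2% of labelled astrocytes and nuclei less than about 6 µm apart. Their persistence is less well understood than their frequency. Stalling of later-born sisters is the favoured explanation, but some could be binucleate cells.

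Under either explanation, use the marker index to compare layers, and present doublet frequency, with its threshold, as spatial arrangement.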